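Dear colleague,

Cell biologists use bafilomycin to discover whether a vanishing protein ends up in lysosomes, by halting digestion there. Prolonged treatment can leave it in the Golgi instead, probably because the drug also disables acidification there and delays export. Lysosomal delivery is then underestimated.

Plant scientists use streptomycin to halt chloroplast protein synthesis. It also slows clearance of the pigment zeaxanthin, although the enzyme responsible is made outside the chloroplast, possibly as a response to blocked repair. The mechanisms differ, but each treatment reaches beyond its stated job.

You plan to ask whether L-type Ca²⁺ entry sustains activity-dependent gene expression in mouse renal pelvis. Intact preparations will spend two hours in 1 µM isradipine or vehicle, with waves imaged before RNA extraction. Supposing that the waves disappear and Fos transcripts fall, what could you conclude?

You too would be inferring a specific cause from one treatment, whose wider effects would be hidden in the same measurement. Isradipine's extra reach is to T-type channels. Since they also support waves, you could credit L-type entry with expression that depends partly on them.

You could conclude only that waves and expression are isradipine-sensitive. At the same 1 µM, nicardipine spares wave frequency and propagation. This resistance may reflect the L-type subtype Cav1.3, and isradipine's abolition may involve T-type block, but neither has been shown directly. Before collecting RNA, compare both drugs, the selective T-type blocker TTA-A2 and vehicle across tenfold steps from 1 nM to 10 µM. Then measure Fos at fixed doses in all four groups, looking for submicromolar effects shared by both dihydropyridines.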